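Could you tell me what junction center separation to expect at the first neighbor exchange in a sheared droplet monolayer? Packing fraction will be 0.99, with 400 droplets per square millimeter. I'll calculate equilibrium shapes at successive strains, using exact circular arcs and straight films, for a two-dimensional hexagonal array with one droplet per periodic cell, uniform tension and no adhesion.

Mesh resolution is the usual concern with tiny contacts, but exact arcs leave you no mesh to refine.

You are relying on a geometric endpoint to locate a rearrangement, which fails if something gives way before reaching it. Real, confined, polydisperse emulsions can do that: contacts collapse while about one junction width long, for unknown reasons, so the classical rule predicts yielding too late.

That requires some departure from the ideal picture, however, and your calculation is the ideal picture itself. Every droplet is identical, order is enforced by the periodic cell, and each step is at equilibrium. The contact shrinks continuously until its junctions meet.

Use the classical separation, ℓ = 2.0√((1−φ)/ρ), with your packing fraction for φ and number density for ρ. Expect the exchange at about 10 micrometers, with no flat contact remaining.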